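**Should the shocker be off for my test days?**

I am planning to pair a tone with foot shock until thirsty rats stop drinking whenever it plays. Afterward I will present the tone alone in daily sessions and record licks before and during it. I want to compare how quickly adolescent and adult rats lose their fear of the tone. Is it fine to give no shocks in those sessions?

**Best answer:** Turning the shock off is the usual approach, and its flaw appears when returning licks are read as tinnitus. In spaced, shock-free tinnitus tests, even shams exceed their baseline cutoff, on limited evidence. You, however, are measuring extinction, so the return of licking is the result you want. Continued shock would keep reinforcing the fear. Give both ages the same timetable, express licking during the tone relative to licking just before it, and compare the recovery curves. Leave the shocker off.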